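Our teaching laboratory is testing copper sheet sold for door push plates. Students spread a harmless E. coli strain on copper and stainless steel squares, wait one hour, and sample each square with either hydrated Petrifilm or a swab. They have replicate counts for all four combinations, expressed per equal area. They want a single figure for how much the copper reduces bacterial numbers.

Start with what produces a colony. Each count equals the cells deposited, multiplied by the fraction collected, multiplied by the fraction able to grow after that handling.

Within one method, dividing the steel count by the copper count cancels the deposit and, approximately, the collection fraction. In logarithms:

E = mean log10(steel count) − mean log10(copper count)

The ability to grow does not cancel. Copper-injured cells apparently recover on film but die during swabbing and elution, so each method has its own E.

Now define, for each metal, G = mean log10(film count) − mean log10(swab count). Rearranging gives:

E(swab) − E(film) = G(copper) − G(steel)

G(steel) is usually near zero, while G(copper) is often 2–3, meaning 100–1,000 times more colonies on film. The same sheet can therefore look two or three logs more effective by swab, and an average describes neither method.

Report both values, noting that swabs better resemble standard efficacy tests. Plate all swab liquid, and treat results involving blank swabs as lower bounds. Revival remains unproven and products vary, so calculate G for this sheet.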